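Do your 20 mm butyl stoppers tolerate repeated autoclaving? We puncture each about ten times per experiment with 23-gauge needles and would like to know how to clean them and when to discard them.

Yes, 20 mm butyl stoppers generally tolerate repeated autoclaving at 121 °C for 20 to 30 minutes, though I'm not a supplier and can't vouch for a particular product. Punctures usually wear them out before heat does. At ten 23-gauge punctures per run, thick anaerobic stoppers should last several experiments, while thin pharmaceutical or PTFE-faced septa are best used once.

To clean them, autoclave the spent cultures first, venting any pressure beforehand. Wash the stoppers in warm water with mild laboratory detergent, rinse thoroughly, then boil or autoclave them in deionized water and air dry. Avoid bleach, solvents and hot drying ovens, which damage the rubber.

Discard a stopper when you see any of the following:

- It has a cored hole, or cracks that open when you flex it.
- It has become sticky, hard, swollen or permanently deformed.
- Its bottle loses pressure or turns resazurin pink while the others stay colorless.

To set a retirement age, crimp a few used stoppers onto bottles, add about 0.5 to 1 bar of nitrogen overpressure, and look for bubbles underwater. Keeping stoppers in batches by number of uses makes this easy to track.

They last longer if you use fresh needles and spread out the punctures. Save new ones for long incubations and quantitative gas measurements, especially hydrogen.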